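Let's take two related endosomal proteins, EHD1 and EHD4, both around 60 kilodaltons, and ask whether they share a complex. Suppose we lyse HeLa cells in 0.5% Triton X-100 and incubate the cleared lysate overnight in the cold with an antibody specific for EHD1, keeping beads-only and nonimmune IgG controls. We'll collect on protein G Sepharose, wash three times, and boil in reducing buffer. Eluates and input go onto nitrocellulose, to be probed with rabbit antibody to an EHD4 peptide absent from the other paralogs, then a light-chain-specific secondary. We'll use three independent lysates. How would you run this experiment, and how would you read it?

We run the input beside the three eluates and look for EHD4 at about 60 kilodaltons. A band in the input and the EHD1 precipitate, with little or none in the beads-only and IgG lanes, suggests that the two proteins share a complex. We also probe a parallel blot for EHD1 to confirm that we recovered the bait.

Since the paralogs are similar in sequence and size, we might wonder whether that band is really EHD1, concentrated on the beads and picked up by the EHD4 antibody. Neither negative control would reveal this, as neither contains the bait. For it to happen, however, the antibody would need to recognize something on denatured EHD1, and it is directed against a peptide that EHD1 lacks. The overall resemblance between the proteins therefore gives us little reason to expect cross-reaction. The precipitating antibody is likewise specific for EHD1, so it should not capture EHD4 directly. Its heavy chain runs nearby, at roughly 50 kilodaltons, but our secondary detects only light chain, well out of the way at about 25.

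If the band appears in all three lysates and the controls are clean, we identify it as co-precipitated EHD4. We conclude that EHD1 and EHD4 share a complex in HeLa extracts, whether they touch directly or are joined through a partner.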